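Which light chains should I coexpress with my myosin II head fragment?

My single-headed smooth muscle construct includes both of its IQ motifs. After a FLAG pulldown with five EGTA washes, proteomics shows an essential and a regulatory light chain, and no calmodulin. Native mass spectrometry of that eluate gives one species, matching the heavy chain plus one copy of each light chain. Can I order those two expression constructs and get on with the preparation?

A hasty assignment from washed beads can leave out calmodulin, which may dissociate in EGTA while a tighter chain stays behind. That matters when the recovered chains leave some IQ sites unaccounted for.

Your mass measurement accounts for them all. There are two motifs, and the washed complex still carries two chains, the normal pair for myosin II. Washing has left no vacancy, so a calcium pulldown or calmodulin titration is unnecessary for this decision. Order both constructs, coexpress them with the heavy chain, and purify as usual.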